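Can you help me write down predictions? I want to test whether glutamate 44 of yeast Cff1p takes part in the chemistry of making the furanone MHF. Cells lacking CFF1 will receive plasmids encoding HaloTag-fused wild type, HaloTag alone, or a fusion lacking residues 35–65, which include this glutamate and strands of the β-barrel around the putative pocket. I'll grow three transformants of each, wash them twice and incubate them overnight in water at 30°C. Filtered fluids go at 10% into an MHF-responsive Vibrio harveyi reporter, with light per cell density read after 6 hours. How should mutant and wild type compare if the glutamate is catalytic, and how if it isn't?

Expect the same result either way: wild type should induce strong light, while the deletion should sit near the HaloTag-only background.

Removing 31 residues, including barrel strands, will very probably prevent folding and destroy the pocket, and the protein may also be degraded. Activity would then be lost whatever glutamate 44 does. Even a normal HaloTag signal would not establish that Cff1p had folded.

Make E44Q and E44A instead, and compare soluble, full-length fusion levels using a fluorescent HaloTag ligand on a gel. A catalytic glutamate predicts greatly reduced activity despite normal protein levels, although a role in substrate binding could look similar. A dispensable glutamate predicts roughly wild-type light.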